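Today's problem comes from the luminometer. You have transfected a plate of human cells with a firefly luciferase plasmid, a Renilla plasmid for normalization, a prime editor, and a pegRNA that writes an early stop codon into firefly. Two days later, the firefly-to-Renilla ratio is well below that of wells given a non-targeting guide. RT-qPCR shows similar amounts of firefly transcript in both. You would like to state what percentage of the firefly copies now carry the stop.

It is tempting to read the missing light as your answer, but that will probably flatter your pegRNA. A prime editor contains a Cas9 nickase, and a nickase aimed at a reporter can lower its protein without writing anything. Your non-targeting guide never takes the enzyme to the gene, so it misses this effect. Renilla corrects for delivery, and you cannot count on it to do more. Nor does the RT-qPCR clear you, because this background can appear while the transcript holds steady. We don't know the mechanism.

So set up three matched sets of wells. The first gets editor and non-targeting guide, and we call its normalized signal N. The second gets editor and your pegRNA, giving P. The third, giving K, gets that very same pegRNA with Cas9 H840A nickase lacking reverse transcriptase. Every pegRNA needs its own K, with the second nicking guide included if you use one.

At about 48 hours, read the light and harvest DNA in parallel. Deep-sequence the target amplicon, and divide reads bearing exactly your edit by all aligned reads. That is your efficiency. List indels separately.

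Now you can interpret the light. Total loss is 1 − P/N, background is 1 − K/N, and loss associated with editing is roughly 1 − P/K. Imagine editing a tenth of the copies while background takes a tenth of the remaining signal. You would lose nearly a fifth of the light and claim about double the truth.

That last formula has not been validated. It assumes that the effects multiply, that both enzymes cause equal background, and that edited copies are dark. Check it against sequencing across replicates, and trust the reads if they differ. Measure the background for your own luciferase system, since no universal correction exists. And if light is all you have, report reduced reporter signal, adding that editing is unmeasured and probably lower.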